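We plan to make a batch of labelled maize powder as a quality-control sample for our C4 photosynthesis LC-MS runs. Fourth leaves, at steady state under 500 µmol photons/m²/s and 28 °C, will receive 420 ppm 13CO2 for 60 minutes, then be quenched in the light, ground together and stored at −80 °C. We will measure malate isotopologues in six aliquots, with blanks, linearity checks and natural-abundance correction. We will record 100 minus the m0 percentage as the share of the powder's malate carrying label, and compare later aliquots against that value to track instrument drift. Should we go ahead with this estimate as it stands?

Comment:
We should first consider which malate the label reaches in an hour. The pool shuttling between mesophyll and bundle sheath labels quickly, but maize also holds substantial malate in vacuoles and other cells that exchanges slowly. Grinding mixes these pools, so we may see a large m0 fraction despite thorough labelling of the photosynthetic pool. That would matter if we were estimating C4 flux or enrichment of the active pool. Our stated quantity is the share of the powder's malate carrying label, and the stored malate properly belongs in that denominator.

Next comes where the carbon sits within each molecule. Label enters at the fourth carbon, leaves through decarboxylation, and reaches the other positions through exchange reactions and labelled phosphoenolpyruvate. We will therefore have a mixture from m1 to m4. Subtracting the m0 percentage from 100 counts each labelled molecule once, wherever its label lies. It does not give the percentage of carbon atoms labelled, but we are not claiming that, and our correction handles naturally occurring carbon-13.

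Could the value change between the leaf and the instrument? Quenching in the light limits redistribution at harvest, and anything that happened before freezing simply becomes a property of this batch. At −80 °C, metabolism is effectively stopped. Incomplete extraction should remove isotopologues almost equally once the compartments are broken, while differences among leaves are averaged by grinding them together. Our six aliquots will show how much unevenness remains.

Finally, we need the number to respond to relevant drift. A uniform loss of sensitivity largely cancels in a ratio, whereas changing background, detector saturation or bias between masses can shift it. Those are the faults that would distort our experimental isotopologue distributions, and the blanks and linearity checks establish a sound starting point. Having both labelled and unlabelled malate in the sample actually helps here.

We can be confident that the estimate means what we say it means, and we will go ahead as it stands.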